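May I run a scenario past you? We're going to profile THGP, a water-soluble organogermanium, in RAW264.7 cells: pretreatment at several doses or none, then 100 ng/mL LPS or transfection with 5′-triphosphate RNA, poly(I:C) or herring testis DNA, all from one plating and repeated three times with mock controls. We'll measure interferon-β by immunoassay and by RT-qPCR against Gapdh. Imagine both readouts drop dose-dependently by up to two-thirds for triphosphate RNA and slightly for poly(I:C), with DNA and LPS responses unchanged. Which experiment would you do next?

A fall in both transcript and protein places the effect at or before mRNA accumulation. Toxicity or slowed growth could lower interferon, but cell loss sufficient to remove two-thirds of the output would also reduce the DNA and LPS responses from the same plating. Those are unchanged, and the transcript falls relative to Gapdh, so general toxicity is not a credible explanation.

Impaired transfection is also unlikely to dominate, since DNA signalling is intact and poly(I:C) barely changes, although an effect peculiar to the triphosphate RNA remains possible. Because DNA and LPS also use TBK1 and IRF3, and poly(I:C) shares MAVS, the pattern points to RIG-I or its ligand. The slight poly(I:C) decrease fits its partial detection by RIG-I.

The next experiment should test recognition directly: pull down purified RIG-I with biotinylated triphosphate RNA across a THGP titration at controlled pH, using dephosphorylated RNA and beads alone as references, and confirming equal RNA capture. THGP can complex cis-diols such as ribose, making the RNA a plausible target, so preincubation with RNA should be compared with preincubation with protein. Reduced binding at concentrations active in cells would support blocked recognition. Unchanged binding would direct attention to RNA delivery or subsequent RIG-I activation.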